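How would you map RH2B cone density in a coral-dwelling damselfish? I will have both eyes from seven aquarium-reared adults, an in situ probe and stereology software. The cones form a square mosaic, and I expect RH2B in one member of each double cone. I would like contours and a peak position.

**Best answer:** Using that probe means putting a fragile surface through rough treatment, and parts that fall off will look naturally absent. Biochemists see this when they split ribosomes with EDTA: some genuine ribosomal proteins come loose and no longer travel with their subunit. Your equivalent would be cones leaving the retina, giving low contours and a false peak.

Wholemount hybridization can indeed undercount cones, probably for that reason, so use it for identity and get densities from unhybridized tissue. Orient both eyes. Hybridize one and verify a single positive member per pair in intact areas of every region. Fix the other, mount it photoreceptor side up, and count pairs at about 200 systematic random sites. Count each pair once, or you will double the answer. Divide by frame area, smooth with a Gaussian kernel matched to your grid spacing, and read the peak there.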